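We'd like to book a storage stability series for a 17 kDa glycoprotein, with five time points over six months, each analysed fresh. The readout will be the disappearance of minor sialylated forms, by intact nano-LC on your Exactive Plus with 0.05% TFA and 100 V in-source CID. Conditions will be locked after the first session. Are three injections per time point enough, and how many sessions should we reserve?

Replicates average out scatter, but they can't correct a cleanup step that consistently fails, and an activation setting can fail even at its ceiling if little energy reaches the ions. Surviving TFA adducts would weaken your minor forms and overlap them, so you might score them as lost too soon, with the method already locked.

Triplicates are a reasonable start, but reserve six sessions, the first for development. On this instrument, 100 V in the source can leave adducts at about 30%, while All Ion Fragmentation at 10 eV gives about 3%, probably through more efficient activation in the collision cell. We'll try that, and also replace TFA fully with 0.05% difluoroacetic acid if the separation allows. Since sialylation is your readout, we'll compare fragmentation on and off for extra 291.095 Da losses before fixing the conditions for time zero.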